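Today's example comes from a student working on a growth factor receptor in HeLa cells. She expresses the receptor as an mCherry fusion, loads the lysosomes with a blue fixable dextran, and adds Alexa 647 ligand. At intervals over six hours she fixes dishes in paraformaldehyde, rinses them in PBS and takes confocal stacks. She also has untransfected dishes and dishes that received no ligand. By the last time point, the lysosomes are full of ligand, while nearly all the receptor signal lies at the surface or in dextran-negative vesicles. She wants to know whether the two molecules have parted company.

Before we interpret a dark lysosome, we should ask whether the label could shine there. With EGFP, that is a serious worry. Less than a tenth of it fluoresces at lysosomal pH, and it may stay hidden even after fixation, so we would permeabilize in neutral buffer before trusting its absence. But her tag is mCherry, which tolerates acid well. She has no need for an unmasking step, and ordinary colocalization analysis is the right tool.

Here is how she should do it. First, she confirms that all the stacks were acquired with the same settings and without saturated pixels. Second, she outlines the lysosomes from the dextran channel alone, so that neither molecule under study decides where she looks. She keeps that marker throughout, since switching to LAMP-1 would bring in late endosomes too. Third, she measures red fluorescence inside the same kind of outline in untransfected cells and subtracts it as background. Fourth, for each cell, she divides the corrected lysosomal signal by the corrected whole-cell signal, doing this separately for receptor and ligand. Fifth, she plots both fractions against time, with the no-ligand dishes providing the receptor's baseline.

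If the ligand fraction climbs while the receptor fraction stays at baseline, she can take the straightforward reading. The images support separate sorting, with ligand accumulating in lysosomes and no detectable receptor buildup there.

To go further and claim that the receptor escapes destruction, she needs the usual supporting work. She can repeat the uptake with lysosomal protease inhibitors and follow total receptor by immunoblot over 24 hours. A falling total would support degradation, although a steady one would not exclude some delivery. Her existing images, meanwhile, are fit to analyze as they stand.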